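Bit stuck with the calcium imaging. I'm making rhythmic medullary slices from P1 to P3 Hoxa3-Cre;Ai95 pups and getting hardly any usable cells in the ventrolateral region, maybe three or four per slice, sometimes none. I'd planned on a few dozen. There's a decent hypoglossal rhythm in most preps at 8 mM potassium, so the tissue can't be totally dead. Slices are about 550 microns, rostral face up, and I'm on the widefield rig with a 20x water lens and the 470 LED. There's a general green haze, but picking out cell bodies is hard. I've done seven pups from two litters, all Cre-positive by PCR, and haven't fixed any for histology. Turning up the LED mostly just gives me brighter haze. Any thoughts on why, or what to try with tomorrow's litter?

My best bet is that few cells at your imaging surface express GCaMP. If yours is the r5/r6 enhancer line, most of its lineage lies rostral to the preBötzinger complex, so a good rhythmic slice may contain mainly labeled fibers. The other strong candidate is optical, since resting GCaMP6f is dim and widefield collects haze from the whole slice.

For tomorrow, I would do the following:

- Record 2 to 3 minutes at 10 to 20 Hz with modest light, focused 30 to 60 microns deep. Average ΔF/F around the hypoglossal bursts, which can reveal cells invisible at rest.
- Finish with 30 to 50 mM potassium. If many somata appear, expression is fine and your cells were dim or silent.
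- Fix that slice and its rostral neighbor overnight in 4% paraformaldehyde, resection at 50 microns, and stain for GFP and NeuN. This is the deciding test.

If somata are plentiful but deep, cut closer to them or use two-photon. If they lie mainly rostrally, shift the cut forward or try an en bloc preparation exposing that level. If they are scarce throughout, check the driver with Ai14 before using more litters. This transgene misses caudal r6, so if you want the whole r5/r6 lineage, compare it with MafB-Cre, which covers all of r6 but also labels microglia and some other neurons. If you just need rhythmic neurons regardless of lineage, local loading with Cal-520 AM is a good fallback.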